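Gene-delivery vectors can be dried onto islands a third of a millimetre wide, so that cells on each receive one construct. I read that rinsing can increase mixing between islands, possibly by sweeping vector or loosely attached cells across.

Enzymes held on mineral particles by a binding peptide are another case. They withstand ordinary washes, yet after mild crosslinking a different solution still strips much of the enzyme, which resembles inactivation. Both attachments look adequate until a new liquid tests them.

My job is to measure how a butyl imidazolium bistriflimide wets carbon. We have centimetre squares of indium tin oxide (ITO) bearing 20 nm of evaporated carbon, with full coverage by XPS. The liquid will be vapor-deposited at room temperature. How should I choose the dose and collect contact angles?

My carbon, too, has been approved before meeting its liquid, and a loosely held layer can move once wetted. It corresponds to the vector or enzyme, with ITO as the support. Droplets on uncovered ITO would probably make me underestimate carbon's wettability.

Ionic liquids do displace this coating, so the earlier XPS cannot tell me what lies under a droplet. Expect openings by about 200 monolayers, or 100 with a short-chain triflate. I can't omit the liquid like a rinse, but I can limit it. I'll deposit 25, 50, 100, 150 and 200 monolayers, search between droplets by SEM for ITO grains and retracted carbon, and take angles only below the onset of damage.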